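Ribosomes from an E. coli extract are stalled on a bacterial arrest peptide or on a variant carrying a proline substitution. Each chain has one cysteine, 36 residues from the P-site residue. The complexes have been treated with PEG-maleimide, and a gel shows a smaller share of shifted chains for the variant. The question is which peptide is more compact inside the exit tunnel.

Calling the variant more compact could reverse the truth. At distance d, the shifted fraction is roughly f(d) = P × E(d), where E is exposure and P is labelling once outside. P differs between constructs, and an extended chain's can be about half a compact chain's. At 36 residues both cysteines may be outside, so f may report only P.

Therefore, scan cysteines from about 45 inward to 20, take P from each construct's plateau, and calculate E = f/P. The chain crossing one half at larger d shelters more residues and is more compact.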